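In Cas12a detection reactions, random background DNA slows some guides severalfold more than others, even when their decoy sites should be equally frequent. Choosing by decoy counts or clean-buffer speed alone is therefore unsafe: the faster guide in buffer can be the slower one in background.

The seed, meaning the first eight spacer bases, matters. Guides with purine-rich seeds are generally slowed less than those with pyrimidine-rich seeds. Low GC content seems to help and abundant uracil to hurt, though these features are correlated and the uracil evidence rests largely on one guide. The best seeds limit the slowdown to about 1.5-fold, but even a purine-rich seed can be slowed threefold, so measure your candidates.

1. Shortlist guides with purine-rich, low-GC seeds. Avoid pyrimidine-rich seeds, especially uracil-rich ones, and strong spacer structure.
2. Prepare 15 µl reactions in 1× NEBuffer 3.1 with 60 nM Cas12a, 150 nM guide, 6.7 nM double-stranded target and 200 nM single-stranded DNA fluorophore-quencher reporter. Add guide and target last.
3. Run each guide in triplicate with and without 200 nM random 200 bp DNA, including no-target controls.
4. Read fluorescence every minute for 16 hours at 37°C. Subtract the controls and find the half-time, when each trace first exceeds half its maximum.
5. Divide the half-time with background by the half-time without to obtain the slowdown. Rank guides by their half-time in background.

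Decoy DNA inhibits when it carries both a protospacer adjacent motif (PAM) and a seed match, while neither alone has an appreciable effect. Why guides differ is unsettled. Seed composition may change how long Cas12a lingers at partial matches or how quickly it engages its target. Alternatively, background may interfere with guide loading, in which case preassembling the complex could shrink the benefit of a good seed. Ranking guides in background under your own assembly conditions works whichever explanation is right.

These patterns hold for AsCas12a in synthetic random DNA without preassembly. Random RNA also slows some guides, but has little effect below 2 µM. Support in cells is only indirect, resting on one difference in reporter activation. For genomic or clinical DNA, much scarcer targets, other orthologs and editing, treat the seed rule as an untested starting preference.

If your detection system differs, rank your candidates in your own background DNA at its working concentration.

By default, shortlist purine-rich, low-GC seeds and choose the guide that is fastest in background DNA.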